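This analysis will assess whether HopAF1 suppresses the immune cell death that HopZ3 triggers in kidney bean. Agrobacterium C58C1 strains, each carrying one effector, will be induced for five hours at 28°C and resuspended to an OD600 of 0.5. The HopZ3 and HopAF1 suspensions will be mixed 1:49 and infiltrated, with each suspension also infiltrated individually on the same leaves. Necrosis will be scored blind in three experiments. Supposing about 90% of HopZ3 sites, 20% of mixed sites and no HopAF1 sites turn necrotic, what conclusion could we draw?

Let's follow HopZ3 from the tube to the dead tissue. Both suspensions start at an OD600 of 0.5. Alone, the HopZ3 strain enters the leaf at that density. Mixed 1:49, it enters at 0.01, with the HopAF1 strain at 0.49. The total bacterial load is matched, but we have left behind 98% of the trigger.

Next, those bacteria must attach to bean cells and transfer T-DNA. The abundant HopAF1 strain could compete for attachment, transfer or expression capacity, lowering HopZ3 further. That is plausible, but probably secondary to the dilution.

Finally, enough neighbouring cells must make enough HopZ3 for us to see necrosis. This is a threshold readout, and scattered dead cells can leave a site looking healthy. For dilution to be harmless, delivery would have to remain near saturation with fifty times fewer bacteria. Bean is not an especially efficient host for transient expression, and even full strength gives only 90% necrosis, so we cannot assume that margin. A fall to 20% could easily occur with an inert partner. The HopAF1-only sites just tell us that it causes no visible necrosis itself.

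We therefore could not conclude that HopAF1 suppresses this cell death. The likeliest explanation is reduced HopZ3 delivery, although suppression remains possible. We need HopZ3 mixed 1:49 with the same C58C1 background carrying an empty vector or, better, expressing an unrelated protein, on the same leaves as the HopAF1 mixture. If that also gives about 20%, there is no evidence of suppression. Ideally, we first titrate HopZ3 to the lowest density giving reliable necrosis, then hold that and total density constant while swapping the partner. Less necrosis specifically with HopAF1, with comparable HopZ3 protein before tissue collapse, would support suppression.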